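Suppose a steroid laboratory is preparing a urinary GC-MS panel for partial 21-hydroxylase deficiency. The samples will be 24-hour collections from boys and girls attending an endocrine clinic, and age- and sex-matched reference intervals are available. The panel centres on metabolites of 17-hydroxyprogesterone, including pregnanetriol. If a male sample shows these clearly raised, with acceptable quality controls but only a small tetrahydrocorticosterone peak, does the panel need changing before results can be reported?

Check the species before changing any markers. A missing tetrahydrocorticosterone signal causes trouble in mouse studies of this deficiency, because the compound can be undetectable in the urine of healthy males. It then cannot reveal a fall in mutants, and a tetrahydroprogesterone with three added hydroxyl groups serves better.

These collections come from children. In human patients, 17-hydroxyprogesterone and its urinary metabolites remain the right markers. The impaired enzyme leaves its substrate to accumulate, and the panel is already detecting that rise. The interpretation does not depend on showing a decrease in tetrahydrocorticosterone, so the small peak does not undermine it.

Complete the ordinary checks. Confirm peak identities against standards, verify that the collection was complete, and compare excretion with the interval for the boy's age and sex. Read the profile together with his blood 17-hydroxyprogesterone, if available, and his clinical details.

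If those checks are satisfactory, keep the existing panel and report the raised metabolites as consistent with 21-hydroxylase deficiency, for the clinic's usual confirmation.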